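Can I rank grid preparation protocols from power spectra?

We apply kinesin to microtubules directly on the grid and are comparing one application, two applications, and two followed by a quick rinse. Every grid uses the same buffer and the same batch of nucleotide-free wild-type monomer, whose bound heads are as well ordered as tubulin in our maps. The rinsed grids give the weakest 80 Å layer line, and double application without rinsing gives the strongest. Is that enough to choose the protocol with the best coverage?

Yes, provided the spectra are comparable and the ranking holds across replicate grids.

The line becomes misleading when samples differ in how firmly the heads hold their position. A mutation or a change of nucleotide can leave motors attached but wobbling, which lowers the intensity without lowering coverage. In that situation you would need motor density from real-space averages, supported by co-sedimentation.

You have one wild-type protein in one nucleotide state and buffer, and your maps show that it binds rigidly. Applying more or rinsing some away changes the number of occupied sites, so the ordinary reading is right, and your weaker line means fewer motors.

Sum spectra from equal numbers of equally long segments of undamaged microtubules, with similar defocus, ice thickness and protofilament number. Subtract the local background and compare the integrated 80 Å intensities. Remember that intensity goes roughly as occupancy squared, so a quarter of the signal corresponds to about half the coverage. If double application without rinsing stays on top, adopt it and start collecting.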